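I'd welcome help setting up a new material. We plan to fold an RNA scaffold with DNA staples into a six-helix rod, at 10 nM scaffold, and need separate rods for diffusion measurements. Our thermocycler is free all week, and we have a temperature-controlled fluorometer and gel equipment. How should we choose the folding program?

A free week invites you to maximise the treatment, but yield can crest and then decline as treatment increases. Chemists labelling ketones in natural organic matter get less product from a large reagent excess than from a middling dose, for unknown reasons. Here, surplus warm hours might join rods together, making diffusion look too slow.

All-DNA origami can finish in 1–4 hours within a few degrees, sometimes above 60 °C, and extra warmth appears mainly to produce multimers. Your hybrid needs its own check. Set both fluorometer wavelengths near 350 nm to measure scattering, denature briefly, and descend one degree per half hour. Keep only the steps with strong rises, hold each for its plateau time, then cool fast. Compare this with a long ramp on a gel, since scattering also rises with aggregation.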